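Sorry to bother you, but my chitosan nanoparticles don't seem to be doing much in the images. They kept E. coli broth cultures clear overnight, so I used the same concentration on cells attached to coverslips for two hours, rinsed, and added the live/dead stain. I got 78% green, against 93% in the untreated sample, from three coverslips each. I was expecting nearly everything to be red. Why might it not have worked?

Your particles may well be working. Clear broth shows that growth was inhibited overnight, whereas red staining requires membrane damage within two hours. Going from 7% to 22% non-green suggests at least a modest effect, if it holds across independent cultures.

These are the likeliest explanations, in order:

1. The dose inhibits growth but kills slowly, and attached cells are often more tolerant. Try one, two, four and eight times the concentration for 2, 6 and 24 hours.
2. Rinsing removed the dead cells, leaving mostly survivors. Compare total cells per field in your existing images, since fewer on treated coverslips would point to detachment or lysis. Next time, exchange the liquid gently, then spin down and stain what comes off.
3. The exposure liquid reduced activity. Chitosan loses much of its charge above about pH 6.5 and can aggregate in PBS. If the liquid differed from your broth, match it or try 10 mM MES at pH 6. Include a particle-free control with the same pH and acetic acid content, if you used any, because acid alone can keep broth clear.
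4. The stain is underreporting damage, as chitosan can coat cells and interfere with staining. Kill attached cells with 70% isopropanol for 30 minutes, rinse, and stain with and without particle exposure. Both should be almost entirely red. Check particles alone for green fluorescence too. Even if these controls pass, treat 78% as an upper limit on survival among imaged cells. Cells emptied of nucleic acids give propidium iodide nothing to bind, yet may keep a green SYTO 9 rim that looks live in widefield. This may not hold for E. coli, so if plating shows more killing, check for hollow rings, ideally by structured illumination microscopy, and count them as damaged.

The quickest way to separate these is to treat suspended and attached cells side by side for two hours in the same liquid, then stain and plate both, scraping and vortexing to recover attached cells. Good survival in both points to dose, time or medium, while survival only on coverslips points to tolerance. Green cells with few colonies suggest the stain is missing the killing, so rely on plating, after checking for clumps, which also lower counts.

Also plate 100 µl from a clear overnight tube. If counts are near the starting inoculum, that dose is bacteriostatic, and mostly green images are just what you'd expect.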